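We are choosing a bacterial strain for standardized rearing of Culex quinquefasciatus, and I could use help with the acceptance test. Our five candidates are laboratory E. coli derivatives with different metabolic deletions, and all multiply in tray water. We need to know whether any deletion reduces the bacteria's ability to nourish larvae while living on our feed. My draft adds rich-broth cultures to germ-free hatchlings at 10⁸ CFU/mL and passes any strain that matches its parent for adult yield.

Your draft could pass a deficient strain. So many broth-grown cells are a meal in themselves, which probably covers for missing metabolism. Base acceptance on trays started near 10³ CFU/mL, where the bacteria must build their biomass from your feed.

Support for this comes from just one pathway in Aedes, so first compare parental doses of 10³, 10⁴, 10⁶ and 10⁸ CFU/mL in Culex, including uninoculated trays. Select the lowest dependable one. To reach 10³ in 200 mL, include 2 mL of washed cells diluted to 10⁵ CFU/mL, then check by plating.

Test all five candidates that way with equal feed, and use 10⁸ trays only to look for rescue. Track development time and losses, and compare adult yield using a binomial mixed model with tray and run as random effects.

Plate water periodically, along with washed larvae up to the fourth instar. Low yield with normal counts points to the deletion, which complementation can confirm. Low yield with sparse bacteria needs another test at intermediate doses.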